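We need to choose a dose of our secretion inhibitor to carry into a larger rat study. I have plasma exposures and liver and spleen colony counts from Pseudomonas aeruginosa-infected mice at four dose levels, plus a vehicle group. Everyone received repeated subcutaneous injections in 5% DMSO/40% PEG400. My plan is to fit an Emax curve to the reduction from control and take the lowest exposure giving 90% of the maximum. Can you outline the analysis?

Each of your colony counts reflects what survived the host, the drug and the solvent together. PEG400 alone inhibits P. aeruginosa at about 35%, and your mixture can lower organ counts and inflammation despite being injected elsewhere. With less infection left to treat, the curve may look shallow or plateau early at the detection limit. Subtracting the vehicle group cannot reconstruct the missing range, so your chosen dose could be wrong.

Treat this fit as provisional. The evidence for masking comes from one model, so compare your mixture, a replacement and equal-volume saline in infected mice, using your route, schedule and readouts. For the replacement, try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, checked for pH, tonicity, drug content and stability, and sterile-filtered. First confirm that it does not slow growth in nutrient-matched cultures.

If the old mixture shifts counts appreciably and the replacement does not, repeat the dose range in the replacement with both controls. Remeasure exposure, since formulation affects absorption. Then fit effect = Emax × exposure/(EC50 + exposure), and target nine times EC50.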